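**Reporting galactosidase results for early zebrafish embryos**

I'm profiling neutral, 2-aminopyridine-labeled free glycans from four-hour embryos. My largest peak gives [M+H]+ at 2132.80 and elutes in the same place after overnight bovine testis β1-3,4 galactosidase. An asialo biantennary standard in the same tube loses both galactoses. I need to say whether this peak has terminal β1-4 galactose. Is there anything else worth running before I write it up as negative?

Most people would add α1-3,4 fucosidase, repeat the galactosidase, and call the peak negative if it still sat there. That uncovers ordinary Lewis x galactose, but zebrafish can cap that residue with another β1-4 galactose. The cap defeats both enzymes, despite the linkage printed on your galactosidase vial. Your standard has galactose on GlcNAc, so its digestion says nothing about galactose on galactose.

Your mass already points that way. Using [M+H]+ = 162.053 × Hex + 203.079 × HexNAc + 146.058 × dHex + 97.076, it matches Hex7HexNAc3dHex2. With the single core GlcNAc common in these free glycans, three mannoses and two Lewis x antennae use only five hexoses. The other two could be caps, although additional mannose or other branching remains possible.

Here is how I would settle it.

1. Split the sample, and pair each digest with an inactive-enzyme control.
2. Try fucosidase followed by a β1-4-specific galactosidase, since the bovine enzyme cannot distinguish β1-3 from β1-4. Losing 146 and then 162 Da supports an uncapped, fucosylated antenna. No loss leaves the cap in play.
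3. Fragment the surviving peak and any partial products. Hex2HexNAc1dHex1 from an antenna supports capping, but does not give the linkage.
4. Check your β1-4-specific enzyme against a known Galβ1-4Gal glycan. The *Streptococcus pneumoniae* enzyme is a candidate, but the evidence is too thin to skip this test.
5. If it cleaves, treat a fresh aliquot with it, then fucosidase, then galactosidase again. Two capped antennae should lose about 324, 292 and 324 Da in turn. Without a validated enzyme, turn to authentic standards or methylation analysis and NMR.

Report "present" once linkage-specific cleavage or structural evidence shows the residue. Reserve "absent" for exclusion by composition, structure, or digests validated on capped and fucosylated antennae alike. Today, your peak is "resistant, unresolved."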